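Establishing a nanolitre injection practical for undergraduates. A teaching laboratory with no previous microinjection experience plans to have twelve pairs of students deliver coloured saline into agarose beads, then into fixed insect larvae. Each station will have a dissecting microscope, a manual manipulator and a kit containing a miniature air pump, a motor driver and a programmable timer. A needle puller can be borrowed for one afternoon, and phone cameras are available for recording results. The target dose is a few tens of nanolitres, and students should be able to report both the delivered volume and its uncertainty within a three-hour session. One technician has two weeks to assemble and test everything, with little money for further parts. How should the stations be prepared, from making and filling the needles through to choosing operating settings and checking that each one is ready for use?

Run each pump at full rated voltage, set the dose with very short pulses, and calibrate every needle with drops in oil. Build one station first, since these pumps vary, then copy it during week two.

- Plumbing. Connect the timer to the driver and the pump to the needle through short, stiff tubing. Add a T with a pinhole bleed so pressure falls between shots. Provide eye protection and sharps bins.
- Needles. Pull about 100 from 1 mm filament capillaries, testing the first few before committing to a program. Store them on modelling clay in covered dishes. Break tips with forceps to roughly a 100 µm opening. Small larvae may need finer tips, which need their own pressure and timing tests.
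- Filling. Backfill 3 µL of filtered saline containing food dye, using a fine loading tip, and let bubbles clear.
- Settings. Start around 10 ms, shorten in 1 to 2 ms steps until shots become erratic, then back off to find the minimum. Adjust from there towards 40 nL, a sphere 0.42 mm across. Reducing the drive tends to raise the smallest repeatable dose, probably because the pump is slower to overcome surface tension at the tip. Lower it only for jetting or larger doses.
- Measurement. Photograph ten suspended drops in mineral oil, with a stage micrometer or ruler at the same zoom. Volume is πd³/6, so a 3% diameter error gives 9% in volume. Students should report the mean, standard deviation and scale uncertainty, noting that oil only estimates delivery into tissue.
- Readiness. Pass a station when ten consecutive shots all fire, average 30 to 50 nL and have a standard deviation of about 15% or less, without dribbling. For misses, check for clogs, leaks and a sagging power supply.

If the pumps remain inconsistent, use an air-filled syringe for pressure and measure each expelled volume from meniscus travel in the known capillary bore, averaged over several doses.

Allow 30 minutes for setup, an hour for calibration, an hour for injections and 30 minutes for analysis. Use 1% agarose beads, keep larvae moist, and recalibrate after any breakage. Rehearse with a novice beforehand.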